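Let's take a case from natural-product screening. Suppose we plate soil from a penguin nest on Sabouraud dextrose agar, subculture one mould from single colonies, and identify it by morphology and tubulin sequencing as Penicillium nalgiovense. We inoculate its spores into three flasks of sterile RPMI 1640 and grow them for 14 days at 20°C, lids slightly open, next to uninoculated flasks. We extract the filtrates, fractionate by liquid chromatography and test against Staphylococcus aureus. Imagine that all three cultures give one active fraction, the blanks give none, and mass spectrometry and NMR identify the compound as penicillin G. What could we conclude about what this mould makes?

I start by asking what separates the culture flasks from the blanks. They share the medium, incubation and extraction, so the difference is the inoculum and whatever its growth does to the liquid.

Could that inoculum include bacteria that make the compound? Soil is full of them, and loose lids offer a possible way in. But single-colony subculture makes carryover unlikely, and chance contamination would have to give the same product in all three cultures while sparing the blanks. More decisively, penicillin G is a characteristic fungal product. Some bacteria make other beta-lactams, but they are not a plausible source of this structure, and mass spectrometry with NMR would tell those compounds apart.

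Next I wonder about the medium, because RPMI is often supplemented with penicillin and streptomycin for cell culture. Would the blanks necessarily expose that? Not perfectly, since bicarbonate-buffered medium turns alkaline in air, and penicillin could decay faster there than in a culture whose pH the mould has changed. But that requires penicillin to have been added in the first place, and it is not an ingredient of RPMI 1640. Nothing here suggests a supplement, and the blanks would also have to lose all detectable activity while the cultures kept enough for NMR. I don't find that a credible explanation.

The result also makes biological sense. Penicillium nalgiovense is a known penicillin producer, and the medium supplies the amino acids needed for the core, along with phenylalanine as a source of the phenylacetyl side chain.

I would conclude that this isolate makes and releases penicillin G in RPMI 1640 at 20°C, and that this accounts for the anti-staphylococcal activity recovered. That is the rediscovery of a known antibiotic. It does not show that the mould makes it in the nest, or that it makes no other antimicrobials.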